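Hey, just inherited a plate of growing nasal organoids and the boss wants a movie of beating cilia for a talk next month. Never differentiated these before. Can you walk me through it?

Start this week, because beating can take two to four weeks. The simplest route is to differentiate them in their domes. Keep a few wells expanding and freeze some as backup.

Nasal organoids often stay solid, which probably leaves little room for their inward-facing cilia, so open the lumens first. About ten days after splitting (day 0), give four wells Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshing on day 2. This doesn't help in every lab, so put two more straight into differentiation medium and compare lumens and beating.

On day 4, check for more and larger lumens, then switch to differentiation medium: complete PneumaCult-ALI (including heparin and hydrocortisone) plus 10 µM DAPT to encourage ciliated cells. Use 500 µl per well of a 24-well plate, change it every other day and stop passaging. If the gel breaks down, re-embed them intact.

From days 10 to 14, look for flickering along the inner edge or swirling debris. Mature cultures keep for roughly two weeks. If someone nearby runs Transwells, set up a few in parallel. They give a lovely carpet of cilia, but need about five weeks.

For filming, move the organoids into a thin layer of Matrigel on a glass-bottomed dish a day or two beforehand. Image at 37 °C with a 20x or 40x objective in DIC or phase contrast, focusing on the edge of the lumen. Record a few seconds at 200 frames per second and play it at 30. A phone in slow-motion mode clamped to the eyepiece also works. Film the first good one you see, so you have something ready.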